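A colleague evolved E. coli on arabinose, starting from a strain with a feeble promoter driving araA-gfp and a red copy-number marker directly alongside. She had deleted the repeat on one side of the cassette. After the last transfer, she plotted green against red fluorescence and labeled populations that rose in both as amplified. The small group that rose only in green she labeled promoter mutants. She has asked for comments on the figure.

The green-only label goes beyond the data. Repeat-independent duplications survive the deletion, and one that ends between araA-gfp and the red marker is selected without changing the red signal. Proximity does not prevent this. Although the group is a small part of the experiment, such events could account for most of it.

She should restreak these populations, pick bright and ancestral-looking colonies, and extract DNA with little unselected growth, since amplifications are unstable. The essential addition is qPCR of araA against a distant single-copy gene. For efficiencies near 100%, dosage is 2^(−ΔΔCt), with ΔΔCt being araA Ct minus reference Ct in the clone, less that value in the ancestor. Replicate ancestors establish what counts as single copy.

She should also sequence those clones' promoters and divide their background-corrected green fold increase, measured without selection, by dosage. An amplified clone scoring near one needs no further explanation, while a much higher score suggests another mutation. Reconstruction and junction sequencing would confirm the calls. Meanwhile, the legend should read "expression increased, marker unchanged."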